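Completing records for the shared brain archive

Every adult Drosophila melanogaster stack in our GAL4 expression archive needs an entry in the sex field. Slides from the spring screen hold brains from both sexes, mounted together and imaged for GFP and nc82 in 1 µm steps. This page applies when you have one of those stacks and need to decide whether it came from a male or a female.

1. Open the raw nc82 slices beside known male and female examples at the same depth. The differences are visible without registration.
2. Set aside brains with dorsal tears or dim interiors, because these defects hide the landmarks. Give replacements two to three days at 4°C in each antibody.
3. Begin with the ring encircling the mushroom body peduncle, the arch above the central complex, and their lateral junction. All are fuller in males and provide the strongest evidence. They cross standard compartment borders, so compartment volumes miss them.
4. Examine the pars intercerebralis region at the dorsal midline. It is also larger in males, and no single cue should decide the call.
5. Consult DA1 and the medial gamma lobe tips last. Their enlargement supports a male call, but glomeruli alone discriminate less well.
6. Before entering any calls, score unfamiliar brains of known sex blind. Expect nearly 100% accuracy, but confirm it, because the supporting evidence comes from a single laboratory.
7. Record the result as anatomical sex, because these features follow sexual differentiation. For example, transformer mutant females look male.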